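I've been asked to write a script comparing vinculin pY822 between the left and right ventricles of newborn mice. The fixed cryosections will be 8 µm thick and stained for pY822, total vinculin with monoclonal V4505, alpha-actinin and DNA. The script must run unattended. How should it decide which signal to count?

Requiring a match in the total channel would let one recognition rule vouch for a modified molecule. Such rules can reject real material when modification changes the feature they recognise. In diplonemids, which are single-celled organisms, heavily edited RNA stops matching its own gene, so alignment software reports gene pieces as too short.

V4505 would be my aligner, and phosphorylated vinculin my edited stretch. Both ventricles would read low, perhaps erasing a difference.

In developing mouse heart, pY822 is in fact mostly in cytoplasmic puncta that V4505 misses, possibly through a conformational change. So the script must accept unmatched puncta. It will define whole cardiomyocytes from alpha-actinin, take thresholds from negative controls, and measure background-subtracted pY822 throughout. I'll validate it on newborn Y822F hearts, which lack the phosphorylation site and should yield no puncta.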